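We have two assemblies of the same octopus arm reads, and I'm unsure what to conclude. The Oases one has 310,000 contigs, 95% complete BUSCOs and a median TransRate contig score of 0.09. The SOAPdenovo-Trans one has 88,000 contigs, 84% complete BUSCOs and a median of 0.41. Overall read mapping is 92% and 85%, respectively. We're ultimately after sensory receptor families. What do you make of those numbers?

Oases recovers more genes with much more redundancy, while SOAPdenovo-Trans is cleaner but less complete. For receptor discovery I'd favour Oases and search both. Its low median probably reflects similar isoforms competing for reads, plus some misassembly, so it says little about the best contig for each gene. A high duplicated BUSCO fraction would support that. Even an accurate contig gets the minimum score when another takes all its reads, so report both medians with and without minimum-score contigs, giving the counts. If the gap closes, check that those contigs are contained in others, since real errors also score that low.

1. Predict proteins from both with TransDecoder, without filtering on score or TPM, since receptors are often weakly expressed.
2. Search with HMMER and BLASTP, starting at an E-value of 1e-5, for GPCRs, TRP channels, ionotropic receptors, Piezo and DEG/ENaC channels. Include the published octopus chemotactile receptors, which may be annotated as nicotinic acetylcholine receptors.
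3. Pool the hits and collapse only near-identical sequences, at about 99%, to preserve recent paralogues.
4. Check domain structure and read coverage for chimeras, then build a tree for each family. Recovery by both assemblers adds confidence.

Don't treat contig counts as family sizes. Map candidates to your species' genome, or a close relative's, to help separate genes from isoforms, and confirm the important ones by RT-PCR.

If many receptors are fragmentary, add a Trinity or rnaSPAdes assembly. If their coverage is simply too thin, sequencing dissected sucker epithelium will help more.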